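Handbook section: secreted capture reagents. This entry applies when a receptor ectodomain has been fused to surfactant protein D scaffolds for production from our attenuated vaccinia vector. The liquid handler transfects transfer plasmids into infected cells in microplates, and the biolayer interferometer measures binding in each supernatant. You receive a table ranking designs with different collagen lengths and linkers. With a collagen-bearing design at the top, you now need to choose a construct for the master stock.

Most people would first send the top row for virus construction. However, a collagen-bearing fusion may lose its lead through poor expression from the genome, even when cells and cassette stay the same.

1. Commission the winner and the best active collagen-free design together. Other collagen variants may share the winner's weakness. Look particularly at the version with a flexible linker, which can improve activity.
2. Save the screening supernatants, so that assay drift cannot later masquerade as a change in ranking.
3. Infect production cells with sequenced, titred recombinants at equal multiplicity and for equal times, so that their outputs are comparable.
4. Read dilution series of all supernatants with constant sensor loading and association time. Record the dilution factor giving a set, unsaturated response, because saturation conceals differences.
5. Blot reduced samples for a common epitope to identify low secretion.
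6. Bank the recombinant with the best repeatable activity per volume, since that is what users receive. First confirm that it replicates like empty vector.

Support for this precaution is thin beyond one partner and strain. Step 4 tests it for yours.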